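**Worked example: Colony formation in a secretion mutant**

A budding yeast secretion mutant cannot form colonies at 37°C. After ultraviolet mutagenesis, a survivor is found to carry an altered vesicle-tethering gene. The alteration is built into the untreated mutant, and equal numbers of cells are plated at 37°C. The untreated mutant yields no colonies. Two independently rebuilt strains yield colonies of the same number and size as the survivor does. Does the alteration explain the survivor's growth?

Such data arise when selection picks out a whole mutagenized genome and one variant is then tested alone. If other variants helped the survivor, the rebuilt strain may barely grow at the selection temperature, and slightly cooler plates are needed to detect its rescue. These rebuilt strains, however, equal the survivor at 37°C, so there is no shortfall to explain.

Proceed normally. Divide colonies by cells plated, compare the strains at 37°C, and conclude that the alteration is sufficient for suppression. That conclusion requires no additional temperatures.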